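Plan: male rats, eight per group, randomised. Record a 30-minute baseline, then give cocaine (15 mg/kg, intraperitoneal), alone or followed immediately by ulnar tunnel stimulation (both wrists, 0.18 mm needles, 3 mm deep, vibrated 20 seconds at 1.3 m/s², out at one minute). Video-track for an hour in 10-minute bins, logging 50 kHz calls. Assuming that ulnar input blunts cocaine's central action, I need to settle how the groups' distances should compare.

Expected result: the stimulated rats should travel less over the hour than those given cocaine alone, while probably still moving more than they did at the end of baseline.

The groups should overlap before injection, with distance falling across the three baseline bins as the animals habituate. Cocaine at 15 mg/kg should then raise activity severalfold, peaking at roughly 10 to 30 minutes and declining through the rest of the hour. That rise depends largely on dopamine accumulating in the nucleus accumbens, so blunting the central action should lower the curve. The gap should be widest around the peak and narrow as the drug wears off. A single dose of this size mainly produces locomotion, with little of the focused stereotypy seen at high doses, so a weaker drug effect should mean less distance.

Could needling both wrists reduce distance simply by making walking uncomfortable? That would require soreness or weakness lasting tens of minutes. These needles are only 0.18 mm across, vibrate for 20 seconds and are out at one minute, well before the cocaine response peaks. Any brief guarding, or pause after handling, should be confined to the start of the first bin and is unlikely to produce a sustained gap. The 50 kHz calls also give a readout that does not require use of the forepaws: they should increase with cocaine and increase less with stimulation, although calling varies widely between rats.

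For analysis, use total distance over the 60 minutes as the main comparison, with each rat as one observation, and describe the time course with a group-by-time repeated-measures model. Start tracking at the same interval after injection in both groups. Eight per group should resolve a large reduction, though a modest one may be lost in the scatter. The working prediction is matching baselines followed by a lower peak and a smaller total with ulnar stimulation.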